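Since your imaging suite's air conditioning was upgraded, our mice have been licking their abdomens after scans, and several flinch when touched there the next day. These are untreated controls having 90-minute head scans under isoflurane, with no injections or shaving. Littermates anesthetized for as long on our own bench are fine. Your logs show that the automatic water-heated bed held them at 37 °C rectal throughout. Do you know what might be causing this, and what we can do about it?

The likeliest cause is mild contact burns from our heated bed. If the new air conditioning has made the bore colder or draftier, the controller will send hotter water to hold 37 °C rectal. All that extra heat enters through a small patch of belly, which can sit in the mid-40s °C for 90 minutes while the log looks perfect. That would also explain why your bench controls are fine.

Please have the veterinarian examine the affected mice today and advise on pain relief. Part the fur to look for redness, blistering or scabs, and recheck over several days, because burns can appear late.

We should pause these scans and compare water temperatures before and after the upgrade, if they were recorded. The quickest direct test is a fiber-optic probe, calibrated in the magnet, on the empty bed at the water temperature reached during scans. Once that reads safe, we should measure under a mouse in the bore with rectal temperature stable, checking over the pipes and at mid-trunk separately. Sustained readings above about 39 °C at either site would be concerning.

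The fix is to cap the surface at about 38 to 39 °C, add a thin pad, and reduce heat loss by covering the mouse and redirecting the draft. If core temperature then sags, we should add warm air at about 36 °C rather than raise the cap. If the bed proves cool, we should check for disinfectant residue and pressure from the breathing sensor or tape.

Flag the animals scanned since the upgrade, as pain and inflammation could affect your control data.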